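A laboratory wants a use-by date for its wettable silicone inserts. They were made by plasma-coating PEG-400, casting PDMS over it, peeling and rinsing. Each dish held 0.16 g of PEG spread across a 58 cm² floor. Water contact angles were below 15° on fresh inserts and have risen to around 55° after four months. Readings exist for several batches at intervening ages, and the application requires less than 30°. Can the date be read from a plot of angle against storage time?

Each reading reflects the surface created at peeling plus whatever changed during storage. Write it as θ(t) = θ₀ + Δθ(t), where θ₀ is the fresh angle. A shelf life makes sense only if θ₀ represents a successfully transferred coating.

Transfer fails when the PEG is deeper than roughly 50 μm, probably because the buckled skin has no support from the dish. Such pieces start near 115°. Here, mass divided by density and area gives a depth of 10,000 × 0.16/(1.123 × 58), or about 25 μm. That lies within the working range of 20–30 μm, and the low fresh angles agree. The preparation needs no correction.

The rise can therefore be read as ordinary ageing, probably from siloxanes migrating to the surface. Plot angle against age for each batch, showing the spread between spots. An insert remains usable while θ₀ + Δθ(t) is below 30°, so choose the last sampled age at which all batches stay comfortably under that value. If the crossing falls in a long gap between readings, use the earlier age until that interval has been sampled.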